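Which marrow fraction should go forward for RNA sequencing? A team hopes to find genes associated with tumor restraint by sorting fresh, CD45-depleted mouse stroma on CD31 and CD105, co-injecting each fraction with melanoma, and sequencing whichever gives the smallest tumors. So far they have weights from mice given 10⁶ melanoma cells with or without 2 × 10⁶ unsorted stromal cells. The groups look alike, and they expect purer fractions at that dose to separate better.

The sequencing choice rests on a ranking, so consider how that ranking arises. Each observed group mean equals C × (1 − s) + e, where C is the true control weight, s is fractional suppression, and e is sampling error. Two fractions therefore differ by C times their difference in s, plus noise. If both have s near zero, chance picks the winner.

However, s depends on dose. For unsorted fresh stroma it can be substantial at one cell per ten tumor cells, small at one per one, and undetectable at two per one. Sorting at the present dose thus risks sequencing an arbitrary fraction.

It follows that a working dose must come first. Against 10⁶ melanoma cells, test no stroma, 10⁵, 10⁶, and 2 × 10⁶, using about twelve mice per group and two-week weights. Treat 10⁵ as the main test. Because suppression has not appeared consistently across labs, verify it in a second experiment. Then compare fractions at that dose, with cells lacking both CD31 and CD105 as the leading candidate for sequencing.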